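A porous insert between two cell populations is meant to test whether lipid passes between them without contact. It can miss transfer that appears when the donors' unfiltered medium is applied directly, possibly because its pores stop large carriers. In general, an obstacle on the route can make something present seem absent.

Exercise.

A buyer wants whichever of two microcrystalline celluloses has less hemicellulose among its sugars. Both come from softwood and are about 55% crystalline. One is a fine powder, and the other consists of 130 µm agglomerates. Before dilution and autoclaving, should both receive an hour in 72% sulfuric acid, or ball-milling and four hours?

Solution. The products differ in how easily their interiors can be reached, and the less accessible sample tends to be underread. Packed cellulose probably hinders the acid much as the insert may hinder lipid carriers. Missing glucose would enlarge the coarse product's apparent hemicellulose share, so the buyer might reject the purer one. An insert can be bypassed, but this obstacle is the sample itself and must be opened.

Choose the second treatment, because matching crystallinity doesn't ensure that a coarse grade dissolves within an hour. Ball-mill and dry both, then swell 5 mg in 50 µL of acid for four hours at room temperature. The sparse evidence indicates considerably more glucose from a resistant grade, with xylose and mannose holding steady. Compare the products on a dry-mass basis, and state any unrecovered fraction, as 6–7% can remain.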